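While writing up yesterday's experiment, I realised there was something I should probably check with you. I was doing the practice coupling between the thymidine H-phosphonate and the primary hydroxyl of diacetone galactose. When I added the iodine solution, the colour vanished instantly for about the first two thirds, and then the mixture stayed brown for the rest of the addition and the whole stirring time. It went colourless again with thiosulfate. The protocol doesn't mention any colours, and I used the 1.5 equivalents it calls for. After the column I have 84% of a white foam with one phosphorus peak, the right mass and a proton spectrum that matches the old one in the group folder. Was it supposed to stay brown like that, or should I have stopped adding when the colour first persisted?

Yes, it was supposed to stay brown, and you were right to add the full amount. The oxidation consumes one equivalent of iodine, which is exactly two thirds of your 1.5 equivalents. The colour vanished while there was H-phosphonate diester left to oxidise, then persisted because of the spare half equivalent, which the thiosulfate reduced to colourless iodide.

That excess ensures complete oxidation and does no harm to these substrates over a normal reaction time. With 84%, one phosphorus peak, the right mass and a matching proton spectrum, there is nothing to repeat or check.

The colour is a useful guide for future runs:

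- If the brown persists through the stirring time, quench as you did, with enough thiosulfate to clear it.
- If it fades completely after the full addition, add another 0.1 to 0.2 equivalents at a time until it holds, and check the age of the iodine solution.
- If it persists much earlier than usual, suspect incomplete coupling, because the starting monoester is oxidised far more slowly than the diester.

For the write-up, you could put: "The iodine was decolourised immediately until about two thirds had been added, after which the brown colour persisted until the thiosulfate quench." That would be worth adding to the group protocol too.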